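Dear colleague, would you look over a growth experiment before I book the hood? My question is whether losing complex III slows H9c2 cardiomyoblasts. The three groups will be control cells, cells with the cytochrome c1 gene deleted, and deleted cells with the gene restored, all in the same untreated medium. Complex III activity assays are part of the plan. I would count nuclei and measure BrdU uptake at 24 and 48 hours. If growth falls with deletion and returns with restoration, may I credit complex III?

Yes. The familiar trouble in these cells arises with high-dose antimycin A, which arrests growth or largely spares it depending on the lot. Your cultures receive no inhibitor, so nothing that varies between drug lots enters the experiment, and restoring the gene ties the effect to the deletion. Seed the three groups at equal density, take baseline counts, and compare growth and BrdU uptake across independent experiments as usual. If activity and proliferation fall and recover together, report that complex III loss slows these cells in your medium.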